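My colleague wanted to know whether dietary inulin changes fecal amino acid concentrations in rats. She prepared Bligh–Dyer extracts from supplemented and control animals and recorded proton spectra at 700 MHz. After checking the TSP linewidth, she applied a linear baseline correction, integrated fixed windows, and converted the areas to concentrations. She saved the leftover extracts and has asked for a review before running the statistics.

Most people would normalize the table and test the groups. However, these extracts can retain broad background at 1–5 ppm that differs between animals. Normalization cannot remove this additive error, a straight baseline cannot follow it, and sharp TSP does not exclude it. If background supplies a fifth of an integral, the concentration is 25% too high.

She should first superimpose the spectra on one scale and see whether the levels between peaks vary, especially by diet. Flat, matching baselines would clear her analysis.

If they diverge, I recommend ultrafiltering all the leftovers. She should wash 3 kDa units ten times to clear glycerol, spin the samples for 30 minutes at 14,000 × g and 4 °C, and record fresh spectra. Once the baselines agree, she can reintegrate and compare with her original areas to gauge the bias.

An inulin effect should be reported only if it appears in the filtrates. Filtering cannot recover extraction losses, and flatter baselines do not prove accuracy, so the key amino acids also need standard addition.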